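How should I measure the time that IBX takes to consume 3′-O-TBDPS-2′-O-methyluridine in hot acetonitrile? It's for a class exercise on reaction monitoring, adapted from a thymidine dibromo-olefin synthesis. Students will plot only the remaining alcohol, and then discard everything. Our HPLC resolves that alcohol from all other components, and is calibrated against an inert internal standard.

Evaporation of hot solvent would normally distort the concentrations, but your internal standard corrects for it.

You are also forming a reactive group near an unprotected neighbour, which can divert an intermediate once it appears. With this uridine, oxidation and olefination give mostly a polar dead end, possibly because the base attacks the aldehyde, and anyone wanting olefin should benzoylate N3 first. That loss may well occur in your flasks. But it comes after the alcohol has been consumed, and consumption is all that you're measuring.

Use the compound as it is, with 2.5 equivalents of IBX in an 85 °C bath behind a shield. Sample at intervals over two hours, chill and filter each aliquot promptly, and plot the ratio of alcohol to standard.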